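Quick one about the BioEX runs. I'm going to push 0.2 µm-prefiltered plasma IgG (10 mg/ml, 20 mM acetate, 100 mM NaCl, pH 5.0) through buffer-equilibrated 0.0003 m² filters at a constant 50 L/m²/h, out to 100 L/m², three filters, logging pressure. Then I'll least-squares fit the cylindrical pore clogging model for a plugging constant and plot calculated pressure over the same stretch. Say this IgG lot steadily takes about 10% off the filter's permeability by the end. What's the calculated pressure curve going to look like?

The cylindrical pore model, or standard blocking, treats deposits as narrowing the pores evenly. At constant flux it gives P/P₀ = 1/(1 − kV/2)², where V is throughput and k is the plugging constant. Losing 10% of the permeability means a final pressure of 1/0.9, or about 1.11 times the starting value, so k comes out at roughly 0.001 m²/L.

Would choosing another clogging mechanism change the plot? The models diverge with heavy fouling or long extrapolation, and you have neither. Matched at the same endpoint, cake filtration gives about 1.056 times the starting pressure at halfway, and complete blocking gives about 1.053, with the other two in between. You'd struggle to see that difference on your gauge.

You'll get a smooth, almost straight line with a barely visible upward bend, about 5% above the starting pressure at 50 L/m² and 11% above it at 100 L/m², two hours in. It should sit closely on the logged trace for each of the three filters.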